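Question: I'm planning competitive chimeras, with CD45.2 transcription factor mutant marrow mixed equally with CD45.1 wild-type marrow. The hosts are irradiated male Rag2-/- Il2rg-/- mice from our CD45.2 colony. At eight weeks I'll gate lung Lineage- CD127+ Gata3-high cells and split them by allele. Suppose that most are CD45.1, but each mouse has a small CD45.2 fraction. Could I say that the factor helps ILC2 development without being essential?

Best answer: Count your sources and your labels: you have three of the first and two of the second. Where two sources share a label, the one that is assumed to contribute nothing has its contribution booked to the other. A faint signal can then belong wholly to the wrong source.

Your CD45.1 identifies the competitor, but CD45.2 pools mutant with host. Any host cells will inflate the mutant's output, so you could call the factor dispensable when development absolutely requires it.

That is a real possibility, because the lungs of Rag2-/- Il2rg-/- mice can contain residual Lineage- CD127+ cells, some of which pass a Gata3-high gate. They aren't found in every lab and have been described in unirradiated animals, so test your own colony under your own conditioning.

Ideally, use hosts with a marker that neither donor carries. Otherwise, require ST2 and CD25, both absent from the residual cells, and set that gate against irradiated, untransplanted hosts, where it should be essentially empty. Include matched chimeras of wild-type CD45.1 plus wild-type CD45.2 marrow, since engraftment can favour either. Divide CD45.2 by CD45.1 counts within each mouse's mature gate, and compare the groups. You can say "not essential" if CD45.2 ST2+ CD25+ cells stand clearly above background. If that fraction lacks the markers, it could be host cells or abnormal mutant cells, and you need to genotype sorted cells before choosing.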